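When can a fair-looking ranking be unfair? Silencing RNAs are often ranked by how far they dim a fluorescent reporter bearing their target. Those aimed far from the fluorescent gene tend to leave more light and look weaker, possibly because distant cuts let translation go on.

Dopamine transporter scans are scored from a set number of the brightest voxels after resizing to a template. Resizing makes the scored structure disproportionately large in small heads, so only its brightest centre counts and binding looks high. Both rankings partly sort their subjects by an irrelevant characteristic.

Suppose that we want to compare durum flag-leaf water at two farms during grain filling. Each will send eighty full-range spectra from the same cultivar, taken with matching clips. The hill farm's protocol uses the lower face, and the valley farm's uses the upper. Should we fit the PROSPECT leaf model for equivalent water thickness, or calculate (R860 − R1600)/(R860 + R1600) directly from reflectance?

Here a measuring convention coincides with group membership. If the score responds to that convention, a difference appears even between equal groups.

| Case | Score | Unwanted input | Reads high |
|---|---|---|---|
| Silencing | Remaining light | Target position | Distant sites |
| Brain | Binding | Head size | Small heads |
| Wheat | Water index | Leaf face | Hill farm |

The index could therefore credit the hill farm with water it lacks. The analogies cannot supply that direction, which comes from wheat optics. The lower face reflects more near-infrared and less at 1600 nm, probably because of structure or composition, although the strong water bands indicate a wetter upper face. Normalizing doesn't cancel this, since both shifts raise the index.

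Choose the model-fitted thickness, which responds to watering without detectable face bias. That may not hold at every site or in every season, so have each farm scan some leaves on both sides. The paired estimates should agree.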